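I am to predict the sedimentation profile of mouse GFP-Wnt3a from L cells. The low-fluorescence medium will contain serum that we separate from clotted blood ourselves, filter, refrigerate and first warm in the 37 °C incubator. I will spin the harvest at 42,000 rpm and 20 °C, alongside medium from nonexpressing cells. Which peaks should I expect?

Background fluorescence is the obvious worry, but the nonexpressing sample will identify it.

I am also relying on a processed biological ingredient to behave like the native one. Processing can disable a sensitive protein without any visible change, provided that it includes a damaging temperature. For Wnt3a, the known culprit is serum inactivation at 56 °C, which probably harms the carrier afamin, shrinking their complex and leaving mostly large assemblies. Our serum never gets above body temperature, so that cannot happen here.

I will run the medium as planned. I expect a prominent afamin complex near 7 S with roughly a third of the area, and about half the signal in high-molecular-weight forms. That half is normal with intact afamin, and it appears to stay active and dissociable by Wnt-binding proteins, so I will report it as part of the ordinary profile.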